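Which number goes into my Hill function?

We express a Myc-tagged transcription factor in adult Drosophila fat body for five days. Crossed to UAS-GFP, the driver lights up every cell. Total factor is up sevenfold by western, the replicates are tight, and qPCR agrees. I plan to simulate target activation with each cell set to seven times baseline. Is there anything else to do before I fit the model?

Setting every cell to sevenfold could simulate a level that almost none of them has. A driver can produce GFP everywhere while another protein accumulates in a minority of cells. Tight replicates and matching qPCR would look just the same, since both assays pool cells. What matters most is finding out how many cells accumulate your factor.

1. Stain induced and uninduced fat bodies for the Myc tag, using the age, induction strength and five-day schedule of your westerns.
2. Pick cells from a Hoechst channel so that dark ones are included. Subtract background and keep the brightest cells below saturation.
3. Plot the intensities. If the population moves as one, use sevenfold. If it splits, draw a threshold from the uninduced flies and determine the positive fraction, f, per fly.
4. Calculate the responders' level as R = [B − (1 − f)r]/f, where B is the western ratio and r is the other cells' level relative to baseline. Supposing f = 0.3 and r = 1, your B of 7 gives R = 21, while the median cell is unchanged. The formula assumes comparable cell sizes and baselines. Faint induction that you miss in the other cells makes R too high, and unresponsive tissue carried along in dissection makes it too low.
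5. Bootstrap across biological replicates and try several thresholds. Compare R with the images, allowing for differences between nuclear signal and total protein.
6. Evaluate your Hill function, H, for each group and combine the outputs as fH(R) + (1 − f)H(r). Because H is nonlinear, this can be far from H(7). Cell-autonomous target changes will also look diluted in bulk RNA.

If you cannot stain, call sevenfold a tissue average and fit across plausible values of f. Evidence on how common this patchiness is remains thin, so don't borrow a fraction from another construct.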